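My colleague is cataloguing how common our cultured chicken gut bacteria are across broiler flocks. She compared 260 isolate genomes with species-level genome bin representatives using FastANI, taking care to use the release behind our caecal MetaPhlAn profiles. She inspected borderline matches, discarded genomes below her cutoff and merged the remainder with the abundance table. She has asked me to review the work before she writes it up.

The release is right, but the merge assumes that MetaPhlAn names each organism as FastANI does. MetaPhlAn detects marker genes and can report every member of a bin under another identifier, even when whole-genome matches are strong. Inspecting borderline hits cannot reveal this, and a widespread species could be listed as missing from every flock.

With only 260 genomes, she should test them all, including the discarded ones. She can simulate reads from each with ART at tenfold coverage and the caecal read length, then profile each set with the flock data's software version, database and settings. Several substantial hits from one genome suggest contamination or ambiguous markers.

She should then cross-tabulate the labels, retain agreements, relabel bins that consistently disagree and resolve mixed bins genome by genome. Discarded genomes return if MetaPhlAn assigns them. The new merge should use identifiers exactly as printed, with undetectable isolates recorded as having unknown abundance. No general mismatch rate is established, so her own table will show how much this matters in chickens.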